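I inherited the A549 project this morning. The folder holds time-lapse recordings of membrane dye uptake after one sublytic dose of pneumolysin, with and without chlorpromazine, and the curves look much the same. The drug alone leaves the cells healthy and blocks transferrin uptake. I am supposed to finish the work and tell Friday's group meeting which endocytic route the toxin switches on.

I am tempted to say "clathrin-independent," but were the cells that received both agents still intact? Nobody checked. Chlorpromazine can make a tolerated pneumolysin dose injurious, and leakage or repair might then replace the signal it blocked. The evidence is narrow and comes from glia, so I need to look in A549 cells.

I will dilute the toxin stepwise, running vehicle, drug, toxin and both at each level, and count the propidium iodide-positive fraction during uptake. I need a dose with clear stimulation, under roughly 5% positive cells, and no extra damage from the drug. Failing that, I need another inhibitor.

At that dose I will divide each trace by its starting value, then by its similarly scaled toxin-free control, which is drug alone for the combination. I will compare curve areas within each run and cross-check with dynasore and potassium depletion, scoring damage again.

If the combination adds no damage, injury cannot explain the negative result. For now, I can only say that chlorpromazine did not reduce uptake at this dose.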